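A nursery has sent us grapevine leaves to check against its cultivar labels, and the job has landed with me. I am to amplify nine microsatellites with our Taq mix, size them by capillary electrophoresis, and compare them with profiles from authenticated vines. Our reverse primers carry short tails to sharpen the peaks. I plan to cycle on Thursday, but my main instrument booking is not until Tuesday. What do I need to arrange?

The five-day gap needs attention first. A-tailed fragments can gain a second untemplated base from surviving Taq, even in the fridge. The true peak, N, gradually gives way to N+1, and in warm conditions may vanish. With dinucleotide repeats, that puts an allele between bins, and I might reject a correctly labeled vine.

I will beg a few injections on Thursday for fresh references and mix everything else with three volumes of formamide as cycling finishes. Immediate storage at −20°C or EDTA at about 3 mM would do too. Adding formamide on Tuesday would be too late.

Our primer tails could aggravate this, as could generous enzyme or prolonged final extension. I will use just enough of the latter two to lose the untailed peak.

I cannot assume that behavior in human typing kits carries over to these primers. I will keep some product untreated, then compare its peak-height fraction, H(N+1)/[H(N) + H(N+1)], with the protected portion's. Any size that differs from Thursday's means using the fresh result or amplifying again.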